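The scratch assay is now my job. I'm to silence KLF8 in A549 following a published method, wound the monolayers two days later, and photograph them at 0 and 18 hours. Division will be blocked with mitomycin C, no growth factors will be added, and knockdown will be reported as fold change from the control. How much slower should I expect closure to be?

Slower growth could masquerade as slower migration, but the mitomycin covers that. What I can't find anywhere in this plan is an absolute amount. The cells come recommended by a paper, and the check divides one signal by another. A plan like that can appear to work on almost no target, since a tenfold drop reads the same from a trace as from plenty.

For this gene the amount is known to be tiny. Untreated A549 sits below about half a part per million of KLF8 mRNA. I should expect no specific slowing, then. If the wounds did lag, it would probably be an off-target effect, and my fold-change bar would tempt me to credit KLF8.

I'll make expression the entry requirement. First I'll gather untreated controls from several unrelated RNA-seq studies, looking for lines reliably above one part per million. Then I'll run those beside our A549 under the assay conditions, using intron-spanning primers with positive, no-reverse-transcriptase and no-template controls. A raw Ct around 35, or five or more cycles later than the housekeeping gene TBP, will count against a line. I'll scratch only cells that pass and also show protein with a validated antibody.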